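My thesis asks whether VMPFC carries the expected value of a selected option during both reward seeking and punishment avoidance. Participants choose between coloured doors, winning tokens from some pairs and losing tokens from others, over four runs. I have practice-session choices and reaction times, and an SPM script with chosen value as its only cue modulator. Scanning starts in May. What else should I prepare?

The biggest gap is that you never ask how sure people are. Sureness accompanies both high chosen value (Qc) and VMPFC activity, so leaving it out can inflate your value effect. Performance will not stand in for it, because people tend to feel a few percentage points surer when pursuing gains than when avoiding losses, even at equal accuracy.

Start with the task. Present the doors for 1.5–3.5 seconds, wait a jittered interval, and only then show which button selects which. Between every choice and outcome, have participants rate their probability of having taken the better door, from 50% to 100%, using a cursor with a random, recorded start. To reward candour, sample some trials and draw r between 50% and 100%. Ratings of at least r earn a bonus if the choice was correct, while lower ratings earn it with probability r.

Next, give value a fair chance. Fit plain Q-learning alongside variants with context-relative outcomes and different learning rates for confirming and disconfirming feedback, and verify that the best one recreates the learning curves.

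In SPM, specify the cue, the response modulated by side, the rating modulated by cursor displacement, and the feedback modulated by prediction error. Begin with Qc, unchosen value (Qu) and any context value on the cue to recover the usual effect.

Your thesis rests on the following model, where Qc and confidence compete on one cue regressor pooled over conditions. Disable serial orthogonalisation, which gives shared variance to whichever comes first. Put both on one scale by z-scoring within participant and run, keeping reward and punishment trials together to preserve their difference. Extract the coefficients from an independent VMPFC mask, test each against zero, and run a paired t-test between them. Qc must remain significant for you to claim value coding beyond confidence.

Finally, check how strongly the predictors correlate, as high overlap costs precision. Repeat with condition-specific cues, and examine two other predictors of confidence, |Qc − Qu| and the preceding rating. Acknowledge that both signals may coexist and that your conclusion may not transfer to tasks without ratings.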